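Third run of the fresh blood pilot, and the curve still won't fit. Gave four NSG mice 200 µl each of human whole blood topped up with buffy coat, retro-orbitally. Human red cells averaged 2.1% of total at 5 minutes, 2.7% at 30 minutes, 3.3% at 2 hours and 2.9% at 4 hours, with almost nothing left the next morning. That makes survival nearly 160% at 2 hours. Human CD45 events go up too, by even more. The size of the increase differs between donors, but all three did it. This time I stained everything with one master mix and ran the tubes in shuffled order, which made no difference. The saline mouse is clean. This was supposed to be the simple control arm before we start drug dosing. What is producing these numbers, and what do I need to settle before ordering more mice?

Your 5-minute sample is almost certainly a false 100%. About a billion human red cells should give roughly 5–6%, so even your peak is below the input.

1. Temporary trapping, probably in lung and liver, is my best bet. With leukocyte-enriched blood, many human cells have already left the circulation by 5 minutes, so your baseline sits in the trough and their return over 2–4 hours reads as survival above 100%. It fits the larger rise in leukocytes, which lodge readily in capillaries. Use washed, leukocyte-depleted red cells, which should simply decline, omitting the buffy coat unless you need it.
2. Part of the dose may be pooling behind the eye and draining slowly. Tail vein injection avoids that.

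To distinguish them, split one donor's blood three ways, with two mice each: the current mixture retro-orbitally, the same by tail vein, and washed, leukocyte-depleted red cells by tail vein. Match volumes and red cell doses, since smaller doses tend to clear faster, and use counting beads. Add 1- and 3-minute bleeds to locate the trough. A rise confined to the orbital route means pooling, while one that survives the route change points to trapping.

Before the main order, settle the route, preparation and readout. Mix about 20 µl of washed fluorescent mouse red cells into each dose as a tracer, check that it stays stable, and express recovery as the human-to-tracer ratio in blood divided by the injected ratio. Add 8- and 12-hour bleeds, since you're missing nearly the whole decline. If the rise persists, compare areas under the curve, because a drug could alter release as well as clearance. Overnight loss is normal in NSGs, so dosing over days will need macrophage depletion.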